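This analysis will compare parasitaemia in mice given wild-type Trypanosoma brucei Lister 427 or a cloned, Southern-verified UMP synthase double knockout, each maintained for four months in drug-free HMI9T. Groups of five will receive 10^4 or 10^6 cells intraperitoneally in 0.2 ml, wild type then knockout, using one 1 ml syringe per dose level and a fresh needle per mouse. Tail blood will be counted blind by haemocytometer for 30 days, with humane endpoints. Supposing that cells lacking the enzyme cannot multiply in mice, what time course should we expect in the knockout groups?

If the knockout cannot multiply, its own cells should stay below detection or appear only briefly at the high dose. But a haemocytometer counts any trypanosome, so I need to follow what actually enters each mouse.

Could the culture already contain wild type? Four drug-free months would let a contaminant expand, but the line is cloned and verified, and nothing suggests that the flasks were mixed. That is only a possibility, whereas the injection procedure provides a direct route.

Each syringe holds wild type first and knockout second. Changing the needle leaves liquid in the nozzle and around the plunger seal. The suspensions contain 50 cells per microlitre at the low dose and 5,000 at the high dose. If roughly 10 microlitres remains and mixes into the next millilitre, each knockout mouse receives about 100 or 10,000 wild-type cells. Even a tenth of that residue would suffice, because a handful of Lister 427 bloodstream forms can establish a lethal infection.

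Those cells double about every six to eight hours. A 1% carryover puts them six or seven doublings behind the corresponding wild-type group, which is only about two days. The result would look convincingly like an attenuated but still virulent knockout.

So, as planned, I expect most or all knockout mice to develop rising parasitaemia and reach humane endpoints roughly two to three days after their wild-type counterparts. As rough estimates, parasites would become countable around days 3–5 at the high dose and days 5–7 at the low dose. These would be wild-type infections. I would use separate sterile syringes for each line, preferably each mouse, check the knockout stock by PCR for the intact gene, and genotype parasites from any positive knockout mouse. With carryover removed, the supposition predicts no sustained parasitaemia throughout the 30 days.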